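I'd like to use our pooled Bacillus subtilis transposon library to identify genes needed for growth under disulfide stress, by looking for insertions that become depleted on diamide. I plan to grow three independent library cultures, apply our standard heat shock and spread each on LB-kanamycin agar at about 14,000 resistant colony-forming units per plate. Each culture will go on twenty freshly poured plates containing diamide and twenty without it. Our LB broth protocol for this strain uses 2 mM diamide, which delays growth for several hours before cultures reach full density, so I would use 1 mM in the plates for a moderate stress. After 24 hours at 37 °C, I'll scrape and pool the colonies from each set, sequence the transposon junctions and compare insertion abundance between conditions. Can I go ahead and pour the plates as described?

The recovery you see in broth is what worries me about that dose. Diamide is used up as it oxidises thiols, and the cells keep regenerating those thiols. A lag followed by growth to full density may therefore be the time a large population needs to clear the compound. It doesn't show that a single cell can grow in 2 mM, or even in half that.

Now think about your plates. A millilitre of broth culture typically holds millions to tens of millions of cells, whereas you're putting 14,000 colony formers on roughly 25 mL of agar. Even at half the concentration, each faces thousands of times more diamide, and diffusion replaces whatever it removes locally. Any kanamycin-sensitive cells you carry over are unlikely to help for long. So 1 mM could stop colony formation almost completely. Diamide can also react with the medium, especially in hot agar, which pushes the other way. I think too harsh is more likely, but I can't get the right dose from the broth figure.

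This matters because your read counts will mostly reflect how much colony material each insertion contributes at 24 hours. If only a small fraction of cells get going, many harmless insertions will vanish by chance and look depleted, while a few resistant mutants take over the reads. Three cultures would help you recognise that noise, but they wouldn't recover the lost information.

I'm less concerned about the rest. About 280,000 colonies per culture and condition should give good coverage at the gene level, provided most of them grow. Kanamycin and the heat shock are in both arms, so their effects alone should largely cancel. Heat could change diamide tolerance, but that is simply part of the condition your dose has to suit.

So don't pour the full batch yet. Run a small series first, say 0, 0.05, 0.1, 0.2, 0.5 and 1 mM, using the heat-shocked library at your planned density on LB-kanamycin, with a more dilute plate of each for counting. Choose the concentration that keeps colony numbers near the control but makes the colonies visibly smaller at 24 hours. Then pour the screen with the same agar temperature, volume and plate age, so that the dose carries over.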